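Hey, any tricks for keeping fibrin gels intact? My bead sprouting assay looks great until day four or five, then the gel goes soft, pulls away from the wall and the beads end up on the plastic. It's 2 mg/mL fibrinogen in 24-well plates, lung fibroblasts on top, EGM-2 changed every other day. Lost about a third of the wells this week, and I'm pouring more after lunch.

Add aprotinin, since softening at day four or five usually means the cells are digesting the fibrin. The usual amount is 0.15 U/mL in the fibrinogen, and I'd put it in every feed too, including for your surviving wells. If you already use it, try a fresh aliquot at double the dose. Aminocaproic acid at about 1 mg/mL is a good substitute, though check that sprouting holds up.

Fibroblasts can also pull the gel loose, particularly if it shrinks while staying firm, so keep them to about 20,000 per well.

This afternoon, go to 2.5 mg/mL clottable fibrinogen and leave the gels untouched for five minutes, then 15 at 37°C. Try half the fibroblasts in a few wells, and feed gently without touching the gel edge.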